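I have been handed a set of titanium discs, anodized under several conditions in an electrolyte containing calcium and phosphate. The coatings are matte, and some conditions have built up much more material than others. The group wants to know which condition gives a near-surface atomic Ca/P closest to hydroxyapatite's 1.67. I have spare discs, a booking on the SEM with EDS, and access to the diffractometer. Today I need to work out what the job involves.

My first impulse is to put each disc under the beam as it is. But rough anodized coatings can read up to about 0.5 higher in Ca/P face-on than in section, which is enough to change the winner. The offset differs between coatings, so I cannot subtract it. On thin coatings the beam also blends the outer layer with the titania-rich layer below. I need a flat surface on which I can choose the depth, and that means polished cross-sections.

Before cutting, I will collect thin-film diffraction patterns and face-on spectra for every condition, discarding none on its face-on ratio. Then I will cut perpendicular to the coating, mount in conductive resin, grind, and polish with diamond and colloidal silica. Images will tell me the layer thicknesses and whether the outer edge survived.

Each condition needs at least three separate line scans from the metal outward, ideally on different discs, at 12 kV and 5,000–10,000×. About three points per micrometer will do for thick coatings, and ten for thin ones. Adjacent points overlap, so I must not count them as replicates.

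The outer layer begins where titanium falls and calcium and phosphorus plateau, and it ends where both drop into resin. I will average its outermost 2 µm, skipping voids and resin and narrowing the window if it touches the inner layer. A coating around 1 µm thick gets 0.5 µm, with some mixing unavoidable. Each scan's ratio is mean Ca atomic percent over mean P atomic percent, and each condition gets a mean and spread.

Sections tend to agree better with diffraction, but the evidence is thin and their absolute accuracy is unproven. I will therefore check my ranking against the patterns and look for carbonate by infrared. I will report the face-on values too, since wet polishing may remove soluble calcium salts.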